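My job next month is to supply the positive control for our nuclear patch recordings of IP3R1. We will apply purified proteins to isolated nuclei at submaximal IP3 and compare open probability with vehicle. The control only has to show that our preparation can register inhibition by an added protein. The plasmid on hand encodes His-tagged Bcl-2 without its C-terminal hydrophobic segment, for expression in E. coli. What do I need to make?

I should purify the shortened Bcl-2 from this plasmid and use it as planned. Purified Bcl-2 inhibits IP3R1 in nuclear patches without its anchor, and that is all I am asking of it.

When would a missing tail worry me? It would if the protein were Bcl-xL. Its anchorless form is folded and stable, yet does nothing detectable to the channel at 1 µM, where the complete protein inhibits. For that job I would start with full-length protein, verify its tail by intact mass and check its activity on liposomes. I would also reject this Bcl-2 construct as a control for expression in cells, since it fails to suppress calcium release in COS-1 cells.

But mine is Bcl-2, added as purified protein, in the very assay where it works. I am borrowing nothing from a relative or from another kind of experiment, so recloning would buy me nothing I need.

I will express it, purify it on nickel resin and save the final buffer as the vehicle. Then we will record both at the same submaximal IP3, with this construct as our positive control.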